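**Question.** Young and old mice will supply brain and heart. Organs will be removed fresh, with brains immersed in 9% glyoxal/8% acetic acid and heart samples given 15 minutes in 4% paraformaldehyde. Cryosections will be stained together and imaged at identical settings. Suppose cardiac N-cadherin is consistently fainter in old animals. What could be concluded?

**Model answer.** Studies spanning two organs invite a shared recipe, and additives suited to one tissue can spoil staining in another. In mouse heart, acetic acid can cut glyoxal's N-cadherin signal-to-noise about sixfold, for unknown reasons. That is why cardiac glyoxal fixation starts with plain 3% in PBS, without acid or ethanol.

However, the acid has to reach the heart to do harm. These organs are separated before fixation, so only the brain meets it, and brief paraformaldehyde gives good cardiac N-cadherin contrast.

The result can therefore be read normally: older hearts have less detectable N-cadherin at their discs. Keep the fixation as planned, average disc intensity within each mouse, and compare the age groups.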